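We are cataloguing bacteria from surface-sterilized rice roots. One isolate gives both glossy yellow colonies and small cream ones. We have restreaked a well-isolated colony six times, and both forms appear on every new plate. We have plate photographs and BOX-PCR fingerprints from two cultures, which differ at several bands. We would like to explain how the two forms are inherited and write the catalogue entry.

Start with how a colony forms. A loop deposits particles on agar, and each viable particle grows into a colony, whether it holds one cell or many.

Suppose a fraction p of the colonies you pick arise from clumps containing two organisms. If p stays constant, the chance of still having a mixture after n rounds is p to the power n. For freely separating cells, p is small and streaking works quickly. For partners that cling together as each new colony grows, p may approach one, and six rounds achieve little.

A single strain switching form would give the same plates, so persistence cannot distinguish the explanations. Their predictions diverge only when you break up the clumps: separated partners should breed true, while a switching strain should regenerate both forms. The procedure follows from this.

1. Fingerprint at least three independent cultures. Shifting proportions of partners can cause marked disagreement, although one variable band means little.
2. Suspend a single colony in buffer with sodium deoxycholate and vortex at maximum speed for five minutes. This is the decisive step. Try a dilute series beside a detergent-free control, and choose a concentration both types survive, since killing one would imitate separation.
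3. Dilution-plate, incubate for at least a week to catch slow growers, and pick several colonies of each type.
4. Regrow each line, checking for one morphology and a reproducible fingerprint.
5. Identify the lines by 16S rRNA sequencing, supported by housekeeping genes or MALDI-TOF. Compare fingerprints too, because partners can share a species name.

Stable, genetically distinct lines need separate entries and fresh measurements. Genetically matched types that still regenerate each other after dispersal support dimorphism. Meanwhile, record purity as unresolved.

The treatment rests on limited experience with nodule bacteria, and clumping is the likely but untested mechanism. Your control will indicate whether detergent adds anything to vortexing.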